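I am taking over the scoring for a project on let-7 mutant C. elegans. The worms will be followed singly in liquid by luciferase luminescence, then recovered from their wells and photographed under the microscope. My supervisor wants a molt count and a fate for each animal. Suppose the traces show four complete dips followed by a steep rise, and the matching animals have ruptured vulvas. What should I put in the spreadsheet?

The first thing I need to know is whether the rise has taken the place of a molt. That is when an automatic call of bursting can mislead. In lin-28; lin-46 double mutants grown in liquid, a rise can appear instead of the fourth dip, and it accompanies failed shedding of the pharyngeal cuticle. With a trace like that, I would note a suspected defective molt and examine the head before naming a fate.

Here, counting in order, I have all four dips, and the signal climbs only after the fourth is complete. None of the four has been replaced. Vulval bursting does raise the signal, and it is known to do so in let-7 mutants after the fourth molt. A rise by itself would not identify the injury, but the animals from those very wells have visible ruptures, so the anatomy and the trace agree.

The ordinary scoring is therefore right. For each of these worms I'll enter four completed molts followed by vulval bursting, note the liquid culture conditions, and send the spreadsheet on.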